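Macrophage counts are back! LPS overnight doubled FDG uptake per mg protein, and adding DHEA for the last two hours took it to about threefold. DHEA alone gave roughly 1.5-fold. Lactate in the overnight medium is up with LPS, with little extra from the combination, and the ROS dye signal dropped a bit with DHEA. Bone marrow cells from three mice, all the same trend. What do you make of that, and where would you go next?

It looks like two largely independent effects: twofold from LPS times 1.5-fold from DHEA gives your threefold, so there is no need to invoke synergy. LPS is producing its expected glycolytic shift. The lactate doesn't exclude a further rise with DHEA, because overnight accumulation would swamp a two-hour change.

The ROS dip fits G6PD inhibition limiting NADPH for the oxidase, but DHEA can also inhibit mitochondrial respiration, which could raise uptake. I'd go in this order:

1. Repeat the four groups with G6PDi-1 (10 and 50 µM, two hours) alongside DHEA, measuring NADPH/NADP+. Matching effects would keep G6PD a candidate, whereas an NADPH fall without increased uptake would point to another DHEA action.
2. In that experiment, change the medium when adding inhibitors, keeping LPS present, and measure lactate over just those two hours. Check oxygen consumption too if you can, since a rapid fall with rising lactate suggests a mitochondrial effect.
3. Confirm the ROS result with Amplex Red after about 100 nM PMA, including viability and cell-free drug controls.
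4. Even if the drugs agree, knock down G6PD and its endoplasmic reticulum counterpart H6PD separately, since both drugs can raise FDG uptake in cancer cells where G6PD knockdown doesn't. This may not hold in every model, so check uptake in your macrophages after each knockdown, with and without DHEA. If G6PD still looks responsible, measure pathway flux with 1,2-13C glucose, which FDG uptake alone cannot give you.

Analyse log-transformed uptake with mouse as a blocking factor, so that the interaction term tests for departure from simple multiplication.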